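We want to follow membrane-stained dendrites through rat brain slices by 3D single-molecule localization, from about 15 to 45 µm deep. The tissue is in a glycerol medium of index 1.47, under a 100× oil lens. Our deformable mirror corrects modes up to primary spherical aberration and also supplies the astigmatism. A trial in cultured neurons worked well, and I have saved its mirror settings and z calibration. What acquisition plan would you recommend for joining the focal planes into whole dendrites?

Plan to increase the astigmatism with depth. Your mirror leaves higher-order spherical aberration, which grows as you focus deeper and reduces spot ellipticity. With the culture settings, deep planes can collapse into thin slabs that will not join. Recalibrating alone cannot restore the lost axial sensitivity.

Take your coverslip curve of width difference, wx − wy, against z as the target. At each depth d, simulate the point spread function with path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where ns and ni are the sample and oil indices and ρ is normalized pupil radius. Keep NAρ below ns. Refocus and remove only the modes you actually correct. Then try a range of astigmatism amplitudes, fit the spots with your own software and keep the amplitude that reproduces the target.

In the slice, measure depth, pre-correct spherical aberration, optimize on blinking molecules and add that amplitude. Record overlapping planes, assign z, and correct drift and focal shift before merging. Dendrites should appear hollow and coincide across the overlaps.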